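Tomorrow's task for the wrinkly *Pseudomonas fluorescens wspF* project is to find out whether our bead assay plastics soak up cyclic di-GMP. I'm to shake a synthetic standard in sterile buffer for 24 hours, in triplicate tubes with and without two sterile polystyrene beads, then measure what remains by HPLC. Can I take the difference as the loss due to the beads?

With live *wspF* cultures, I'd plate the inoculum and harvest, because bench experience with one clone shows that shaken cultures can yield smooth colonies too. A bulk measurement then can't be credited wholly to the mutant.

These tubes hold a synthetic compound in sterile buffer, though. Nothing comes from a bacterial stock and nothing can mutate, so the ordinary comparison is right. I'll run the six tubes and report percentage loss as 100 × (1 − mean concentration with beads ÷ mean concentration without beads).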